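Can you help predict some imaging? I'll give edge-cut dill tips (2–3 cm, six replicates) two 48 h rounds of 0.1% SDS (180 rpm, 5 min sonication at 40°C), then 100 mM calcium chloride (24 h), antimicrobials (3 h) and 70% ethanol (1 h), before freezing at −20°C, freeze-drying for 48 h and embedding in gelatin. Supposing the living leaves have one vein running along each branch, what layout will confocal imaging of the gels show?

Dill segments are very fine, so it is natural to wonder whether their veins will survive washing and drying. The layout, however, is held by cellulose walls and lignin-reinforced xylem. SDS removes membranes and proteins while leaving those walls largely intact, and your sonication is brief and mild. Freeze-drying also avoids most of the surface tension that collapses air-dried tissue. You may get some shrinkage, small ice cracks or a lost tip, but changing the layout would require veins to be broken up throughout the frond, which is unlikely under these conditions.

Expect the gels to show the original branching pattern: one narrow vascular strand running lengthwise along each branch, joining its neighbours at the forks and leading back to the main axis. Each strand will lie within a honeycomb of emptied cell walls, with gelatin around the outside. Lignin autofluorescence or a cellulose stain should outline it, and at higher magnification it may resolve into several fine xylem conduits. Use tiled z-stacks, since branches will wander between focal planes.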